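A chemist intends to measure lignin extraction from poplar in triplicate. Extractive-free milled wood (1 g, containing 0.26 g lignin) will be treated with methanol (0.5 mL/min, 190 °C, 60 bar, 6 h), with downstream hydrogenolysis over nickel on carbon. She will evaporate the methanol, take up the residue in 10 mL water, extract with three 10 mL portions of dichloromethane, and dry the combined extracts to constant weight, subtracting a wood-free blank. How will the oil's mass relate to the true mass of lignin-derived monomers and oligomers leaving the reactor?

The first place I'd look for lost product is the water, since phenolics with propanol side chains have some solubility there. However, they remain un-ionised in this neutral to mildly acidic mixture, and she extracts three times with equal volumes. Even a modest partition coefficient of 2 gives 96% recovery, and propylguaiacol and propylsyringol favour dichloromethane far more strongly. Losing a fifth would require a coefficient near 0.7, which is plausible only for a minor, heavily hydroxylated fraction of the oligomers.

Material could also be gained, and the wood-free blank would not correct for anything coming from the wood. But the extractives are already gone, and sugars, polyols and methyl glycosides strongly prefer water, so carryover should be small. Drying could remove some light monomers, but these mostly boil at around 250 °C or above, so ordinary gentle evaporation should cost little.

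You can expect the oil's mass to track the true mass of lignin-derived monomers and oligomers closely, within roughly 5–10% and probably slightly low. If half the lignin is extracted, that means around 0.13 g, which is comfortably weighable. It should fall well below 0.26 g because some lignin stays in the wood, and her workup is suitable as planned.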